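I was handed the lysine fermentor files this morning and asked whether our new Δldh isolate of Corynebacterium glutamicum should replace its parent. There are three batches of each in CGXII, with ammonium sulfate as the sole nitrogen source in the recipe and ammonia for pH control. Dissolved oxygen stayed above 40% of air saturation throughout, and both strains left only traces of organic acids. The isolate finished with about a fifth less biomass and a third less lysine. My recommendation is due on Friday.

Is there a reason to distrust this ranking? The one I know concerns oxygen-limited cultures in CGXII without urea. There the parent pours out acid and draws in ammonia, while a Δldh strain draws much less. Urea can restore the mutant's growth, perhaps through nitrogen or through CO2 supporting succinate formation.

These cultures, though, never fell below 40% dissolved oxygen, and neither strain made appreciable acid. The parent had no lactate stream earning it extra ammonia, and both could reoxidise NADH by respiration. That problem does not apply, so I have no reason to delay for urea runs. I will do the normal comparison.

First, I will check inoculum densities, temperature traces and assay calibration, so that I do not attribute a handling error to the strain.

Second, I will plot biomass, glucose and lysine for each vessel. The slope of the natural logarithm of biomass against time during exponential growth gives me the growth rate. The glucose curves will tell me whether the isolate was simply harvested before it finished.

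Third, I will work out titre at a shared time, lysine formed per glucose consumed, and lysine formed per litre per hour. Each vessel counts as one replicate, and I will show all six values for each measure.

Fourth, I will divide titre by dry biomass. From the summary, two thirds of the lysine over four fifths of the cells is about 0.83 of the parental value, so I see no hidden advantage there.

Finally, if the shortfall exceeds the variation between batches and yield offers no compensation, I will recommend keeping the parent for this aerobic process. I will not claim to know why the isolate lags. Anyone wishing to pursue it should check an independently made deletion clone, in case this one carries an unrelated mutation.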